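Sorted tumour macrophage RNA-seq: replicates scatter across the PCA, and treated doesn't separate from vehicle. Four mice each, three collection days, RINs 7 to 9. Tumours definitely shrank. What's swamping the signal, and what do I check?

Collection day and handling are the likeliest culprits, followed by variable cell composition. Check in this order:

1. Colour the PCA by day, time to lysis and library complexity, and inspect Fos, Jun and Hspa1a. If day dominates, fit day plus treatment in DESeq2, provided both groups shared days.
2. Look for tumour markers, S100a8 and Cd3e. Contamination calls for tighter gates and a dump channel.
3. Compare Ly6c2, C1qa, Mrc1 and Spp1 with tumour weights and sort files. Shifting subsets need separate sorts or single cell profiling.

Then run ranked gene set enrichment, which can detect modest shifts that PCA misses. If nothing emerges, macrophages may have responded earlier or only changed in number. Repeat before shrinkage, with about six mice per group, balanced days and actinomycin D during digestion.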